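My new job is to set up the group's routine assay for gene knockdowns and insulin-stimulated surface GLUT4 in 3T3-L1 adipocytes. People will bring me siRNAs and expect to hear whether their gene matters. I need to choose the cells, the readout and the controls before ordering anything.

The answer I most need to get right is "no effect", because nobody follows that up. Tagged GLUT4 would be convenient, but in one 3T3-L1 line, if not more, it stays largely blind to knockdowns that alter native surface GLUT4. That line looks fine by expression, fractionation and Akt inhibition. Surplus transporter might be the reason, but that is a guess, and I can't choose a safe line on it.

So I need parental cells and LM048. My routine will be a 2 h serum starvation in bicarbonate-buffered medium, 20 min of insulin at 0, 0.5 or 100 nM, then live labelling at 10 µg/ml for 2 h at 4°C. Fixation in 4% paraformaldehyde and fluorescent anti-human secondary come afterwards. I also need total GLUT4, or I could mistake protein loss for failed trafficking.

Anyone wanting a reporter must first show that it matches the parental fall in surface/total after Rab10 or Trarg1 knockdown, and bring important negatives back to parental cells. I am ordering the antibody and expanding the parental stock.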